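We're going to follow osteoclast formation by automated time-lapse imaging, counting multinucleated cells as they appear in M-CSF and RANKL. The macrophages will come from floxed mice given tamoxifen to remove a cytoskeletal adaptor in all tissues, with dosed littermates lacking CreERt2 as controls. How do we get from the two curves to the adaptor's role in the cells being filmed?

Each curve depends on the cells' state at harvest and on what happens afterward. Deletion in the mouse can affect both, so even continuous imaging cannot assign the gap to differentiation alone.

To isolate that part, hold the history constant. Split macrophages from undosed mice between 4-hydroxytamoxifen and vehicle, treat Cre-negative cells identically, verify deletion, and film again. If only the original curves separate, report altered osteoclast-forming capacity with no detectable role from macrophages onward. If both deletion routes shift the curves alike, conclude that an intrinsic role is supported.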